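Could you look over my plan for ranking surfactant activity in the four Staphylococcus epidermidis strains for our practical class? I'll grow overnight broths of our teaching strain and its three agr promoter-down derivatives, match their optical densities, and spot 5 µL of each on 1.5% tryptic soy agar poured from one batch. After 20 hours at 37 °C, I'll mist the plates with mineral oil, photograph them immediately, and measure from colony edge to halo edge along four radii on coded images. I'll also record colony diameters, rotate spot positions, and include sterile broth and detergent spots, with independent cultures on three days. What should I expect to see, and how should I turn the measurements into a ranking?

You should see a zone around the parent colony where the oil droplets change shape and catch the light differently, with narrower zones around the derivatives. The main surfactants of S. epidermidis are the phenol-soluble modulins, whose production depends strongly on agr. I am fairly confident of that direction, provided the parent has a working agr system, but much less sure of the order among the derivatives. Because agr reinforces its own expression, different promoter defects could all leave it effectively off.

The broth carries surface-active peptones as well as nutrients, but your sterile spot will show whether they matter. The inoculum also brings some surfactant made overnight, although 5 µL should contribute little beside 20 hours of colony growth, and it reflects the same strain anyway. Agar supplies the surface across which surfactant moves, so its moisture affects halo width, which one batch and rotated positions should even out. Surfactants can also help colonies spread over their own halos, but that is unlikely on 1.5% agar, and your diameters would reveal it. The oil has no time to affect growth when you photograph immediately, and the detergent spot will distinguish poor misting from a true negative.

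Go ahead as planned. Average the four distances for each colony, then average any replicate colonies to give one value per strain per day, counting an absent halo as zero when the detergent control worked. Plot the three daily values and rank by their mean, with colony diameters alongside. Call two strains different when their order holds on all three days and the gap is large relative to its daily variation, and otherwise report a tie. The parent first, with two or three derivatives tied near zero, would be a perfectly good ranking of surfactant activity for the class.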